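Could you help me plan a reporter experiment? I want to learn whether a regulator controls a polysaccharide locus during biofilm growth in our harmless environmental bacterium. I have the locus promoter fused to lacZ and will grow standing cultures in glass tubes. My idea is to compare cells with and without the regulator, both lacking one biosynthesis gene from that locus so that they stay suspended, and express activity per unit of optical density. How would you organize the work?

I would first test whether your suspended strains give the same answer as biofilm formers, because a shared deletion need not cancel out. In Vibrio fischeri ES114, grown statically in LBS with calcium, loss of LitR approximately doubles sypA reporter output when sypQ is missing, yet does very little when the locus is whole. The effect is established only for that combination, but you cannot assume yours is exempt.

1. Put the reporter into wild type, the regulator mutant, the matrix mutant and the double mutant. Include a promoterless control.
2. Grow them all under your biofilm conditions.
3. Withdraw and assay your usual aliquot.
4. Lyse all that remains, including the surface film and anything on the glass. Spend your effort here, since cells left behind cannot contribute to the answer. This has yet to be validated as a correction, but it is the first thing to try.
5. Verify lysis under the microscope, assay the lysate and normalize to protein.
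6. Within each background, divide activity without the regulator by activity with it. Do this separately for aliquots and whole cultures.

If clumps persist, or readings scarcely clear the promoterless control, you have no verdict. Improve the lysis or sensitivity and run it again.

If only the aliquots disagree between backgrounds, suspect measurement bias. If the disagreement remains after complete recovery and lysis, that supports a biological difference, although it won't tell you the mechanism.

Let the whole cultures choose your strains. When their fold effects are similar, use the suspended pair for this promoter and condition and enjoy the reliable optical densities. When they differ, base your biofilm conclusions on the fully harvested pair with the intact locus.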